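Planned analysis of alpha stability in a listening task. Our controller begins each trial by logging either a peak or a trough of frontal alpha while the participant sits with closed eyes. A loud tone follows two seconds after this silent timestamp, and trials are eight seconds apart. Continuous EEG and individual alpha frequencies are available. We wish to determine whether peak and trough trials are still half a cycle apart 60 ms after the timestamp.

We will use a conventional zero-phase alpha filter, with a kernel extending half a second each way, and compare the circular means of the Hilbert phases at 60 ms.

Such filtering can make opposite conditions seem aligned when an evoked response falls within the filter's reach and spreads backward. Here the tone arrives almost two seconds after the point being measured, and the previous tone is about six seconds old. The analysed stretch is free of stimulation, so no causal estimator is needed, and we will interpret the separation as measured.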